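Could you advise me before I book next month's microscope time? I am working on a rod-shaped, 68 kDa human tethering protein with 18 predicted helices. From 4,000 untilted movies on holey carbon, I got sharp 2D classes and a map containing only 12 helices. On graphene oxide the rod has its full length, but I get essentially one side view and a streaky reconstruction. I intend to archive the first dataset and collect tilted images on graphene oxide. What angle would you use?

I would trial 30–35°, but only after another look at those 4,000 movies. Your 12-helix map describes most of the particles. Their sharp classes may be masking a minority of whole rods, possibly in the orientations that graphene oxide (GO) lacks. Those would give you the views without the signal loss of tilting.

1. Process the GO set on its own and compare similar views across the two preparations, so that you can recognize the six extra helices.
2. Reload every particle from the holey grids, including those you rejected, and take out the heavily populated short-rod classes.
3. Run 2D classification on what remains with more classes. Keep adjusting the number and rerunning until no new full-length views turn up. This and the preceding step matter most, because they let rare particles form their own averages.
4. Save every class with secondary structure and the extra helices, however small. Do not hand this decision to 3D classification, which can sort whole from partial molecules less reliably.
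5. Compare orientation plots. If your rescued particles fill the GO gaps, combine the intact sets, remove duplicates and refine.
6. If useful views are too few, collect more untilted data without a support film. Divide the particles needed by your intact yield per micrograph to get the number of movies. Use the thinnest ice that holds particles. Holey gold offers more consistent quality, but do not expect a higher intact fraction.
7. Inspect angular coverage and directional resolution, and count helices against the predicted 18. Select more strictly if the extra six fade after merging.

This has little testing across proteins, so let your own intact fraction guide you. If whole rods are absent or only repeat the GO view, run the tilt trial. Extend it only if you see new, detailed views and a better map.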